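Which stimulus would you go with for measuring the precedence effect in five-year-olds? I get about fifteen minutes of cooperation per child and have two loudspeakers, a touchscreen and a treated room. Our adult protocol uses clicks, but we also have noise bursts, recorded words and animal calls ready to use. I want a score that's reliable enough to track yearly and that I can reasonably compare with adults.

I'd use brief noise bursts, about 4 ms long at 60 to 65 dB SPL. They stay close to your adult clicks and avoid the long lead-lag overlap of words and calls. Save the animal calls for rewards.

1. Place the speakers at 45 degrees left and right, and have children touch the side where an animal is hiding.
2. Train with single sources until they get five consecutive trials right.
3. Run three 20-trial blocks mixing delays of 5, 10 and 30 ms, balancing lead side and adding a few single-source attention checks.
4. Score the overall proportion of lead-side choices, which measures localization dominance without a fragile threshold fit.

Run adults identically, and retest some children within two weeks to establish reliability. Keep clicks and the adult task if you must compare with existing data.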